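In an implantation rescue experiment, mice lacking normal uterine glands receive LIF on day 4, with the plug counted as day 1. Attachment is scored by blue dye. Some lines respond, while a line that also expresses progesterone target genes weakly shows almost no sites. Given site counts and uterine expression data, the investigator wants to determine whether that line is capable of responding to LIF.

A site requires a competent blastocyst, LIF and a primed uterus together. An empty horn therefore cannot distinguish inability to respond from unfinished priming.

Let controls become ready on day 4 and mutants on day 4 + d. An injection on day 4 tests responsiveness fairly only if d is zero. Weak progesterone signaling can make d positive yet finite, so d must be estimated first.

Find the day when mutant Ihh, Hdc, Fst and Ltf best match day 4 controls, and subtract four. For d = 1, deliver 50 µg LIF intraperitoneally at 09:00 on day 5, then score dye and COX2 on day 6. Since observed sites include unaided implantation, collect vehicle-treated mutants simultaneously. Only one line supports d = 1, and without marker recovery there may be no useful d.

Priming sufficient for attachment may still be insufficient for decidualization. If so, holding embryos in diapause should improve the decidua. Ovariectomize both genotypes early on day 4, supply 2 mg subcutaneous progesterone daily from day 5, and activate on day 9 with 25 ng subcutaneous estradiol plus 50 µg LIF. Compare decidual markers on days 11 and 13.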